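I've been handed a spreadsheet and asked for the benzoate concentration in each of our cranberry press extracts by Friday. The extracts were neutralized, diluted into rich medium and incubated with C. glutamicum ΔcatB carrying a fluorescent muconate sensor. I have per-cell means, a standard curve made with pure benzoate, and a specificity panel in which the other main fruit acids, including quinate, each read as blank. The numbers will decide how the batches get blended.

Before I invert that curve, I need to know whether benzoate gives the same response in extract as in the standards. The panel cannot tell me, because each acid was offered alone. Quinate cannot become muconate in this strain, but it can amplify the signal from benzoate at just 0.1 mM. Cranberries are rich in quinate, so I could overestimate benzoate, and subtracting a quinate blank would fix nothing.

First I'll choose a benzoate dose below saturation and check growth. I'll stay under about 1 mM, above which both signal and density can fall.

Next I'll split independent cultures four ways: nothing added, benzoate, quinate at the level expected in diluted extract, and both. From the means I'll calculate E = (F_both − F_quinate)/(F_benzoate − F_nothing). If E exceeds 1 by more than replicate variation explains, the pure standards are unsuitable.

Then I'll titrate quinate downward to see whether any usable dilution escapes the effect. I can't simply divide every result by one E, since it may vary with both concentrations. There is only one reporter in these cells, so I have no second sensor to rule out.

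The lasting fix is probably to delete qsuB. Its enzyme diverts quinate carbon into protocatechuate, and without it the enhancement disappears while the benzoate response stays similar. I would repeat the four conditions in the mutant, make new standards and reread the extracts.

That won't happen by Friday. Also, what is known concerns fluorescence with this one pair in rich medium, and fruit extract contains much else. I'll spike known benzoate into each extract to check recovery, and measure benzoate by HPLC for this week's blending decision. The sensor estimates stay provisional until they agree with those measurements.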